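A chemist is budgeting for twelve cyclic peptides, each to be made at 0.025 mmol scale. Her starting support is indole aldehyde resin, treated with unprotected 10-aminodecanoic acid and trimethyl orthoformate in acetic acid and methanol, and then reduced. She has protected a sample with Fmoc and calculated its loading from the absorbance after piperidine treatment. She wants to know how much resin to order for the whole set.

Required mass equals 0.30 mmol divided by loading. Loading counts reduced imines, and imine formation needs dissolved amine and water removal. Acetic acid provides solubility, but orthoformate serves poorly here, so her figure could roughly triple the order.

She should therefore shake 150 mg of fresh resin with 20 equivalents of amino acid and 5 g of 3 Å sieves in 12.5 mL of 3:2 acetic acid/methanol (37 °C, 18 hours). After removing the sieves, she reduces with 30 equivalents of NaBH3CN for 18 hours, venting hydrogen and possible HCN in a hood. Evidence for the gain is limited, so she should remeasure before dividing.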